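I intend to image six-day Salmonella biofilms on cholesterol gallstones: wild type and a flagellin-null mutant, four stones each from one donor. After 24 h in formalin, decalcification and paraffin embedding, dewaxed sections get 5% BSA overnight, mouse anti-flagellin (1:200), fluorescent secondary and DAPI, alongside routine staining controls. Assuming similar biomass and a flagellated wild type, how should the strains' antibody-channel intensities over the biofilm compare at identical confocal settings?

Let's follow the stone through processing. Cholesterol dissolves in alcohols and xylene, so hours of solvent exposure will extract much of it. Could we lose the biofilm too? Formalin penetrates roughly a millimetre in the first hour, while our film is probably tens of micrometres thick, so 24 hours should crosslink it well beforehand. Flagellin is a protein and should stay with that film. We may see gaps or displaced fragments, but only wholesale loss would defeat the comparison, and DAPI would reveal that.

Next we set background against signal. Bile pigment, formalin fluorescence and nonspecific binding would have to rival the specific staining to hide the difference. Each filament offers roughly ten to twenty thousand flagellin subunits, and our antibody is plausibly at tens of nanomolar, so even partial epitope survival should give clear labelling. Background should be similar on stones from one donor, and the mutant measures it directly.

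We should therefore see clearly higher antibody-channel intensity over wild-type biofilm, with the mutant near the staining-control background. Wild-type signal may be patchy because flagellar expression varies within mature biofilms. We should measure within DAPI-defined biofilm, exclude pigmented stone remnants and keep the wild type below detector saturation.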